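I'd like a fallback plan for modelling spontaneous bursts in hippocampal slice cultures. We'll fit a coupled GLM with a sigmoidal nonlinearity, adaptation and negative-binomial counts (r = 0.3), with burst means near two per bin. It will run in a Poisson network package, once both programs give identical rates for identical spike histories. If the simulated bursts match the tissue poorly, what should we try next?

Most people would hunt for a transposed weight matrix, but your rate check will exclude that.

I would look at the change in variability, since the output is recycled through a response that flattens at the top. On that flat part, surpluses are wasted, while deficits can still topple the activity. Smoother output may thus keep the system switched on.

At your burst mean, the fitted variance is nearly eight times the Poisson value, with many more empty bins. The package would remove those pauses, so I suspect that your bursts would err on the long side, and you might wrongly blame adaptation.

In models of cortical cultures, negative-binomial noise seems to matter mainly for stopping bursts, rather than starting them. Keeping the parameters under Poisson leaves bursts frequent but prolonged, and the tempting next move, a Poisson refit, makes them very sparse. Neither result is established for hippocampal slices.

So first restore the fitted counts. For each electrode and bin, draw an independent g from Gamma(shape 0.3, scale 1/0.3), and multiply the rate by it before sampling. Run freely with and without this step, comparing durations, sizes, intervals and activation order with your recording. If my suspicion is right, the gamma step should shorten the bursts towards their recorded length.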